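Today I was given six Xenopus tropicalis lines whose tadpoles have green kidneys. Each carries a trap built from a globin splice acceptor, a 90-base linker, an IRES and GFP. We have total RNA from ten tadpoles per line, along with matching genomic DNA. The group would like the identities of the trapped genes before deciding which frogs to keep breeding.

The usual move is to prime 5' RACE right behind the acceptor, sparing reverse transcriptase the folded IRES, but that assumes the primer sites survive splicing. A cryptic acceptor close to GFP could remove them and still leave the kidneys green. I would get empty lanes, or amplify a scarce transcript that happens to fit the map.

So my primers belong in GFP itself. I will reverse transcribe from 200–300 bases past the start codon, then nest at 120–180 and 50–100. Bands too short to hold an IRES get sequenced with the rest.

In each trace I will move upstream from GFP, mark the last base matching the vector, and align only what lies beyond it to the frog genome. I expect an AG just before that point in the vector and a splice donor on the frog side. The DNA will let me verify position and orientation by flanking PCR.

This precaution rests on slim evidence, so comparing the six junctions is my test of what our cassette really does.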